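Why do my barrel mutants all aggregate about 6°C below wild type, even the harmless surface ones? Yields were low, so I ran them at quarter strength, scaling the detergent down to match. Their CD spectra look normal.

My best bet is the lower detergent concentration. The same shift in every mutant points to the conditions they share, and matching the detergent-to-protein ratio doesn't make scans comparable. Diluting both can lower a barrel's midpoint even well above the critical micelle concentration (CMC), possibly because spare micelles keep partly unfolded proteins apart. Check your CMC too, since a fourfold dilution can leave too little to cover the barrels. For example, 1% octyl glucoside is above its CMC of roughly 0.6 to 0.7%, while 0.25% is well below it. Normal CD fits either case, since folded barrels can still stick together on heating.

The effect may differ for your barrel and detergent, and the quickest test uses only wild type. Run it at quarter strength in both the original and the reduced detergent, alongside a full-strength sample. If only the low-detergent sample drops by 6°C, you have the cause. Rerun the mutants at the original detergent concentration, with wild type at matching protein concentration and ramp rate. Use fresh aliquots, because adding detergent back may not reverse aggregation.

If both diluted samples drop, suspect protein concentration or the fitting of a weaker signal, although dilution at fixed detergent usually delays aggregation. Comparing at matched concentration deals with that. If neither drops, look for differences between preps, such as residual lipid, salt or imidazole, and purify wild type alongside one mutant before attributing anything to the mutations.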